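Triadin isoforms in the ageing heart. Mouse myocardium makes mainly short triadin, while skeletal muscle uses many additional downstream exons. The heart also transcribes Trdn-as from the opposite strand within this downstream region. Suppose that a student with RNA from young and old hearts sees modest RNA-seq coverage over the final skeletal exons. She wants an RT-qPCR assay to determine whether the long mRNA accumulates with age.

Those final exons are a poor target. The bidirectional Trdn-as promoter produces a sense non-coding RNA that enters them from an unannotated first exon, so even junction-spanning primers mistake it for long mRNA. Its share has not been quantified, but it could supply most of the baseline signal. Locate the promoter from the Trdn-as start site or cardiac H3K4me3 data. Set the forward primer in a host exon before it and the reverse in a host exon after it. Only spliced transcripts that began upstream and passed the promoter will then be counted.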